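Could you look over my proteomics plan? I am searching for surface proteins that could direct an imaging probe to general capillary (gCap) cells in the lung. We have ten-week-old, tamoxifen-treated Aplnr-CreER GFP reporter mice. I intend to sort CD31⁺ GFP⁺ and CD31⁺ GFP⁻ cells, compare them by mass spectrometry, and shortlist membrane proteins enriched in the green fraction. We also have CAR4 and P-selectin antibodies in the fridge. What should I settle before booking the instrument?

Settle what the green fraction contains, or your shortlist could include a venular protein. It is mostly gCap, but a few percent of labeled cells in tissue sit in arteries and veins. Tiny vessels may go uncounted, and purity after sorting is unknown. Your two antibodies remove largely unlabeled cells, and detecting GPIHBP1 won't help because labeled venules express that gene too.

I would run an RNA pilot first. Starting from live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets, try CD157 to reject venous cells and Kit to select gCap cells. Both need validating. Set boundaries with fluorescence-minus-one controls, then collect the parent, CD157⁻ Kit-high and rejected fractions.

Above all, look for depletion of transcripts you didn't sort on: Slc6a2 and Amigo2 for veins, and Gja5 for arteries. Aplnr should be retained. Narrow the gates until depletion plateaus or you would have too little protein.

If the fractions won't separate, call the proteome gCap-enriched Aplnr-lineage endothelium. Either way, locate your shortlisted proteins in lung sections before building a probe.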